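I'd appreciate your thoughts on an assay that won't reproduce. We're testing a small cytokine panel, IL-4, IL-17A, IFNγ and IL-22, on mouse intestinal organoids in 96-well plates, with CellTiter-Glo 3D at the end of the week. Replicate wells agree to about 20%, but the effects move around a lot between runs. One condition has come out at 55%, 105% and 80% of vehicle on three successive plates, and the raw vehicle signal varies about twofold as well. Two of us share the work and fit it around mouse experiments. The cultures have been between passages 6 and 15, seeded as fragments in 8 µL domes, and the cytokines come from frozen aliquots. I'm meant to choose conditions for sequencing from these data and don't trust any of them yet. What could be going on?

My best guess is that the organoids are in a different state each time the cytokines go on. Fitting work around mice can shift the age of the parent culture, recovery after splitting and exposure time. If the troublesome condition is IFNγ, even a short slip can matter, since a low dose that stops freshly broken fragments establishing can be tolerated 90 minutes later. Five days of it can also deplete stem cells. Fix the schedule: split four-day-old cultures, treat 48 hours later, and read 72 hours after that.

Next is fragment size and density differing between you, which would also explain the vehicle signal. Agree on a pipetting routine, count about 40 fragments per dome, and remix often. Less likely is reagent drift, so use single-use cytokine aliquots with carrier protein and one lot of matrix and R-spondin.

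First, check those three plates against operator and actual timings. Then each seed from the same culture and treat at 0 and 48 hours with the troublesome condition, using matched vehicles and equal exposure. A gap between start times implicates recovery, while a gap between people implicates handling. If neither appears, titrate fresh cytokine, since you may be on the steep part of the curve.

With 20% well variation, use six wells per condition and avoid the edges. Choose sequencing conditions after three consistent runs, adding target-gene qPCR at 6 to 24 hours, such as Reg3g for IL-22, because strong transcriptional responses needn't change ATP.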